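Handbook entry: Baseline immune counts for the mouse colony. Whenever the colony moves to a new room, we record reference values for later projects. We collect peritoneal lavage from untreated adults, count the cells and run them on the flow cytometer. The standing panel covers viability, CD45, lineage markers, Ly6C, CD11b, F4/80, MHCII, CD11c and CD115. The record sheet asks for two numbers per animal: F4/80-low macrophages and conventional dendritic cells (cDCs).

These counts arise from two lineages whose surface markers overlap. F4/80-low MHCII+ cells carrying both CD115 and CD11c include monocyte-derived macrophages and apparent cDCs. Calling everything CD115+ a macrophage therefore moves cDCs into the wrong column.

1. Surface-stain cold, because this preserves CD115.
2. Fix, permeabilize and stain for RELMα, which marks the monocyte-derived part of the mixture. CD64 and CD206 do not resolve it.
3. Set the threshold with an identically processed fluorescence-minus-one control, since fixation changes background.
4. Gate live CD45+ lineage-negative F4/80-low MHCII+ singlets, because some F4/80-high macrophages also express RELMα.
5. Record CD115+ CD11c− cells as macrophages and CD115− CD11c+ cells as cDCs, since these need no splitting.
6. Measure the double-positive count D and its RELMα+ fraction p in every mouse, because the mixture can vary. Add pD to macrophages and (1 − p)D to cDCs.
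7. Inspect RELMα− double-positives for Ly6C, because maturing monocytes may hide there.

The supporting evidence is limited to resting mice. After any treatment, revalidate by testing CCR2 or Flt3L dependence.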